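A rule fitted to the most familiar positives loses the unfamiliar ones, and the survivors then make the rule look right. I met this twice in today's reading.

When single mammary cells grow in gel, scoring only visible organoids misses progenitors whose clones stay small. A population that makes smaller clones then seems to contain fewer progenitors. Replating the apparently empty wells exposes the mistake.

On DNA microarrays, the score for an inherited gain or loss grows with the number of probes that it spans. A strict threshold therefore strips out real short variants. Large control variants give no warning, since they pass at every setting.

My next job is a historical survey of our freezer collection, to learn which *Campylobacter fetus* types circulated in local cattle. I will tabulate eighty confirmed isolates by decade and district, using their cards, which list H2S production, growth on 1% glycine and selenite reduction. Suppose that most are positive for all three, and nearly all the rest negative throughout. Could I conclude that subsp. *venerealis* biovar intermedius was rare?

My table would inherit a yes-or-no criterion, and any class that often fails it would look scarce. Intermedius is separated from subsp. *fetus* on these cards only by glycine inhibition. The triple positives are therefore my empty-looking wells, and probably conceal some intermedius. A readily inhibited *venerealis* control would have been as uninformative as a large variant.

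I couldn't claim rarity. *Venerealis*, intermedius included, can tolerate up to 1.1% glycine, so growth at 1% doesn't establish *fetus*. Unless I can get genetic typing, I'll revive the triple positives and try 0, 1.0, 1.1, 1.2, 1.3 and 1.5% in duplicate. Since support for the cutoff is thin, typed strains of all three kinds will run alongside. Unrecoverable isolates will stay "undetermined", and my presumptive *fetus* column will hold only those growing above 1.1%.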